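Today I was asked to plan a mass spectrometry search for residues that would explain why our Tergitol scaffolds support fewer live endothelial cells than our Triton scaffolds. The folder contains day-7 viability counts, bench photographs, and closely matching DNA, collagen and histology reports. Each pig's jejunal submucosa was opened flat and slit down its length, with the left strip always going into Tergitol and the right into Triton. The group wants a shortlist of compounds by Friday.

Counts like these arise from both the detergent and the tissue beneath the cells. This submucosa has neighboring smooth and wrinkled regions, which our slit may have separated. Smooth tissue can have a viability advantage of roughly forty points, enough to make the better detergent lose, despite matching DNA, collagen and histology. So I have no ranking to explain yet. I'll inspect the photographs, then randomize fresh pieces from each region of each pig between detergents and calculate day-7 differences within regions. The residue search waits until a gap survives that comparison.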